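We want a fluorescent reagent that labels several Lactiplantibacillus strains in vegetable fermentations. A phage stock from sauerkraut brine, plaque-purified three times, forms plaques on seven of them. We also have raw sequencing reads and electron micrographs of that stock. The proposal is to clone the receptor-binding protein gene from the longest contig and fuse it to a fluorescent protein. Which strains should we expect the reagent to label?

The protein comes from one genome, so we need that genome's hosts. Let phage A infect the set H(A). If a companion B survived purification, as can happen, the stock can plaque on H(A) ∪ H(B). Predicting seven targets then counts strains that only B infects.

We must therefore count phages first. Unrelated genomes assemble separately, so assemble de novo and inspect all well-covered contigs, checking the reads for false joins and mixed bases. Different particles may form separate size clusters, so measure many intact capsids and whole tails.

If there are two of each, let G be tape measure gene length and T be tail length. The encoded protein acts as a ruler, giving T ≈ kG, and hence T(A)/T(B) ≈ G(A)/G(B). This tentatively links genomes to particles, provided the tail difference clearly exceeds the scatter.

That relation says nothing about hosts. Obtain H(A) by genome-specific PCR on plaques from all seven strains, with uninfected lawns as controls. Strains whose plaques contain your chosen genome are the supported targets, pending a binding test.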